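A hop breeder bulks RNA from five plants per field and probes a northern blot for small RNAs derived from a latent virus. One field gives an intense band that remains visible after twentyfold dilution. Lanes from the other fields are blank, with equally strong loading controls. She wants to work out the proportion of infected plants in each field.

Begin with what makes a band. Let plant i contain viral RNA at level vᵢ and accumulate sᵢ small RNAs per unit of it through silencing. With equal contributions,

band intensity ∝ (v₁s₁ + … + v₅s₅)/5.

The dilution shows that this sum is large in one field. It constrains neither v nor s elsewhere, and loading controls measure neither. Because their product can vary by orders of magnitude, five infected plants can leave a blank lane despite the twentyfold margin.

Counting therefore requires a separate result for each plant, from an assay independent of s. Keep individual extracts and test every bulk by RT-PCR, blank lanes included, using primers matched to local variants. Run positive and negative controls, sequence products, and re-extract unexpected positives. Then test all five members of each amplifying bulk. With k positives, prevalence is k/5, with a binomial interval that will be wide.

How often blots miss infected hops is uncertain, and this comparison lets her check. Meanwhile, a blank lane leaves the number infected undetermined.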